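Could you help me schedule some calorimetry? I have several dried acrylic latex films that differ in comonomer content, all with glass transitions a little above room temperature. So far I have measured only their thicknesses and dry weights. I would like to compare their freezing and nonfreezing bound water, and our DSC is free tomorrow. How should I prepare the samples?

Book the instrument for next week instead. Today, submerge the weighed pieces in plenty of deionized water, and leave them for seven days before sealing them in hermetic pans and reweighing. Water appears to enter these films slowly. If you wet them in the pan and scan promptly, even with thermal cycling, the freezing bound peak can vanish and total bound water can read as much as half too low. Quicker preparations remain unproven, so check any against a full week's immersion. If cooling shows nothing around −45 °C, soak longer before concluding that there is none.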